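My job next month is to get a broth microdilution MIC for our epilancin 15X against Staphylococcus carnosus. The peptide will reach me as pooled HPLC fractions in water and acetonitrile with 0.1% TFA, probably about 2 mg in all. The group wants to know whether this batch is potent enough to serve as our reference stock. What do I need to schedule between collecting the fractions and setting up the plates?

The main thing to schedule is four to five days for an HCl exchange. If I just dry the fractions and add water, the epilancin will look much weaker, and we could reject a good batch. Ordinary lyophilization leaves trifluoroacetate paired with the basic residues, which is probably why the activity suffers. HCl turns it into volatile TFA and leaves me the chloride salt.

I'll dilute the pool with water so that it freezes well, then lyophilize it. For 2 mg, I'll dissolve the solid in 6 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight, doing that three times altogether. I won't try to save time with much stronger acid, since it can damage the dehydroamino acids.

Afterward I'll dissolve the peptide in sterile water, confirm its intact mass and measure its concentration, because handling losses and the new salt make the starting weight unreliable. Twofold dilutions from 20 to 0.01 µM should bracket the MIC, which I expect below about 1 µM for a sensitive strain.

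I'm booking the lyophilizer for the first week and the plates for the second.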